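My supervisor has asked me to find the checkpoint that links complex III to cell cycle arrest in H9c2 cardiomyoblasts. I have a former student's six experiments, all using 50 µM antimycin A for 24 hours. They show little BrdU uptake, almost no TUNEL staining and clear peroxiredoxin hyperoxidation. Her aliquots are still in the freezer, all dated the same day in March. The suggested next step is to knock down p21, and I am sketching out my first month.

Before hunting for a checkpoint, what ties this arrest to complex III? The shared date suggests one vial, so six experiments may amount to one test of the reagent. The dose saturates the target but also leaves room for other activities in a fermentation-derived mixture. Even the blot does not help, because H9c2 cells can show that much hyperoxidation with another lot and go on dividing.

The knockdown can wait. I'll keep her aliquots as my reference and get two more lots, at least one from a different vendor. Then I'll titrate them side by side against vehicle in every repeat, checking that respiration stays off for the whole day. I need BrdU, Annexin V/7-AAD and starting and final nuclear counts, with log2(final/initial) plotted separately for each lot. I'll use one serum batch and then confirm in another.

Agreement among lots, especially with myxothiazol matching, would justify the checkpoint work. If only hers arrests while the others block respiration, I'll tell my supervisor that inhibition alone is insufficient here. I shouldn't call her vial contaminated, though, because this comparison won't identify what makes it different.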